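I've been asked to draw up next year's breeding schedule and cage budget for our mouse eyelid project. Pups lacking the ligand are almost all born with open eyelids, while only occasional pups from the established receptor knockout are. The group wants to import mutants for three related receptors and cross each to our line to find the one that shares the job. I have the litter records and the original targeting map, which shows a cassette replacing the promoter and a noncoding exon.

Before I count cages, I notice that all three crosses depend on our line making no receptor. The map leaves every coding exon in place. A little protein could close most eyelids, and we could spend a year looking for a backup that doesn't exist. Even a worse double mutant wouldn't settle things, since a partial allele can be enhanced from within its own pathway.

So the first budget item is a blot of embryonic eyelid tissue around the time of closure, with wild-type littermates and an antibody whose isoform coverage I know. RNA measurements won't substitute. Unless we can establish that the line is null, the second item is a coding deletion, checked for protein loss. That also gives me a control for stray bands.

Next I'll schedule that deletion, our current line, the ligand null and wild type on a matched background, scoring how often and how widely the lids stay open. A second independent null will check the result.

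I'll make the imports conditional. If the verified null matches the ligand mutant, their rationale disappears. If it is still milder, they go ahead, crossed to the new line.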